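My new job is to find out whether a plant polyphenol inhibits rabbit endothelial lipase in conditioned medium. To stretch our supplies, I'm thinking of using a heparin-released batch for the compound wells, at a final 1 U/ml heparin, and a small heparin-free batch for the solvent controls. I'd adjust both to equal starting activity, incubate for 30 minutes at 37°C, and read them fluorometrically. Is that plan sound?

I need to draw the compound and solvent wells from one batch, with identical heparin and time at 37°C. Equal starting activity doesn't guarantee equal activity half an hour later. Heparin at 1 U/ml can speed the decay of human endothelial lipase in HEK 293T medium. If the rabbit enzyme shares that behavior, an inert polyphenol would look like a hit.

I'll change the plan, use the heparin-released batch for both, and score inhibition as 1 − (compound rate / solvent rate).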